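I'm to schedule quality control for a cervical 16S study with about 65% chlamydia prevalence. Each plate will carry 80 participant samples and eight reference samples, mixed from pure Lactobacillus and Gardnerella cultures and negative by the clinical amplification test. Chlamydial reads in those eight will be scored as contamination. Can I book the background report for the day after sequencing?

I would be trusting a negative diagnostic over sequence reads where infection is common. That can go wrong, because a test can miss an infected person, probably when her swab collects too little. Among test-negative women in a cohort like this, chlamydial reads may mostly be real, and counting them would inflate my background estimate.

But that requires an infection to miss. These eight samples come from pure cultures, with no patient behind them and no host cells in which chlamydia could grow. Any chlamydial reads must have arisen during handling or sequencing, so there is nothing to confirm. I'll tally them as contamination, plate by plate, and book the report for the next day.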